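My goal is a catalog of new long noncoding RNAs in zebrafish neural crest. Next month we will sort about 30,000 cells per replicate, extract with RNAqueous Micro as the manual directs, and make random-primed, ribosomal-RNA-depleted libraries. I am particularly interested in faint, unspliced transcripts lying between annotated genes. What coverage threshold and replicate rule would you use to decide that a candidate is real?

Settle the extraction before choosing a threshold. Genomic DNA can enter random-primed libraries and produce faint, unspliced intergenic coverage, just like your candidates. It can recur across replicates, so agreement alone will not exclude it.

I would switch to RNeasy Plus Micro. With small samples, its gDNA Eliminator column leaves little DNA, while the RNAqueous DNase can leave a residue that even redigestion fails to clear. The evidence is limited and comes from whole embryos, so pilot your own cells.

Make about five preparations with DNA removal and five without, giving half of each eluate a heat-labile, double-strand-specific DNase. Test 2 ng by qPCR without reverse transcription, including no-template controls. Use an ordinary genomic target and a multicopy repeat, which detects what the ordinary target overlooks. Per assay, 2^(Cq untreated − Cq treated) approximates the surviving fraction. Weak repeat signal alone leaves digestion optional, but if both amplify, digest and recheck.

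Then require candidates to exceed intergenic background in independent replicates, and confirm that their qPCR signal depends on reverse transcriptase.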